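Calipers can read about 100 mm³ on a mouse cheek that holds almost no tumor. The jaws take in ordinary muscle, and the formula turns it all into tumor volume. I note that measuring again doesn't help, since the muscle is there every time.

My other reading concerns Congo red, whose removal from culture liquid is used to estimate bacterial polysaccharide. Gentamicin precipitates the dye as well, and a cell-free blank may not correct this, because cells may change how much precipitates. In both cases an uninvited contribution enlarges the number and escapes the routine safeguard.

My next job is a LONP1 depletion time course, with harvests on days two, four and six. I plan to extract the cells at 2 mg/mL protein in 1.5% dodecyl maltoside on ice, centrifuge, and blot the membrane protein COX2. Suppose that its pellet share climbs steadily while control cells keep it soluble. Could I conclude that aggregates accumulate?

My pellet would be just as undiscriminating. Resistant aggregates are my tumor, or my polysaccharide-bound dye. The muscle and precipitated dye probably have counterparts in half-dissolved membranes or loosely stuck protein. Those could increase with depletion, so control cells are an inadequate blank, and I might mistake declining extractability for mounting aggregation.

I can't omit membranes as one omits gentamicin, so I need to disperse the extra material. In these cells, sonication before the spin largely releases COX2, while aggregated CLPX and TID1 stay insoluble. At each harvest I'll split the lysates, give half eight 5-second pulses on ice, and spin everything at 20,000 × g for 15 minutes at 4°C. If the COX2 rise survives, aggregation is supported. If it flattens while CLPX stays in the pellet, I'll write "detergent-insoluble but sonication-sensitive" and show both curves.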